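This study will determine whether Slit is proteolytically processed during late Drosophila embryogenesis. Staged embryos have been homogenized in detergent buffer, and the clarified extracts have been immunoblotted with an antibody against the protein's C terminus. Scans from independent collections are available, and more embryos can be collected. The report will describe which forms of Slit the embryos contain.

An absent C-terminal band will not be used to measure cleavage, because extraction may miss the fragment. Laboratories disagree for unknown reasons: it can be clear around 80 kDa without collagenase, or emerge around 40 kDa after digestion. We will check both sizes ourselves and probe for the N-terminal fragment, around 150 kDa, which indicates cleavage. If neither C-terminal band appears, we will blot dissociation medium, hot SDS extracts of the insoluble pellet, and cells incubated with and without collagenase, testing matrix retention before invoking degradation or absent processing.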